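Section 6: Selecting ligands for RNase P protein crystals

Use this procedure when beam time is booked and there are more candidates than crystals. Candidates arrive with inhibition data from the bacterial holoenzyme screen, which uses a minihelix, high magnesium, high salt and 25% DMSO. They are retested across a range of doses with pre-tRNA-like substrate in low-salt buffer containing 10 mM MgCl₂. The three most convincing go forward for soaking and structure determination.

1. Establish the retest's DMSO ceiling first. Carrying over 25% is likely to cripple cleavage and make the shortlist meaningless. Tolerance as high as 30% under screening conditions can drop to around 2% with this substrate and buffer.
2. Run compound-free retest reactions at 0, 0.5, 1, 2, 5, 10 and 25% DMSO. The ceiling is the highest level whose initial rate stays close to that at zero. Measure it for each enzyme, as existing evidence covers only a few bacterial assays.
3. Compare the ceiling with 100 × highest dose / stock concentration. Keep DMSO if it fits. Otherwise, use stronger stocks or make new ones in PEG 200, which can support curves at 10% final. Verify solubility and repeat step 2 with PEG.
4. Collect curves alongside a reaction lacking solvent, because percent-of-vehicle values disguise lost activity.
5. Require gel confirmation, direct binding and substrate displacement, and check for binding to the substrate RNA, so false hits do not consume crystals.
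6. Test the soak on a spare crystal. Even 5% DMSO can cause damage, and ligand stocks in 50% PEG 400 may be gentler.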